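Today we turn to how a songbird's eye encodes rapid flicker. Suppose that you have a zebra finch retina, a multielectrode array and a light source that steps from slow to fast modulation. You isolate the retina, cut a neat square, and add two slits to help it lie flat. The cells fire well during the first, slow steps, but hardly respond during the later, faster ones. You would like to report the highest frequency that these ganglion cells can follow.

Reporting that cutoff could turn a failing preparation into a property of finch vision. In bird retina, a small injury can launch spreading depression, a depolarising wave that moves a few millimetres per minute and suppresses responses far from its source. Corners tend to set it off, even in raised magnesium, and slits add further injury.

So what matters most is to cut a rounded piece from tissue that has never folded, even if it ends up small. Leave out slits and notches, and sketch the orientation.

Work under infrared light in oxygenated, high-magnesium Ringer solution. Open the eye with as few cuts as you can, halve it dorsoventrally, and remove the vitreous. Take a full-thickness slab about 4 mm square from the central dorsal region, avoiding the pecten, optic disc and area centralis. Lay it ganglion-cell-side down on filter paper, and rest the paper briefly on absorbent tissue to flatten it. Notice where it folds. Peel away the sclera, choroid and pigment epithelium, then resubmerge the paper and free the retina.

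Now cut 2–3 mm from an area that stayed flat, and round every corner before moving it. Carry it on a spoon, steadying the margin with forceps. In the chamber, trim off the grip marks along a smooth curve. Brush it into place with the ganglion cells down, wick away the fluid, and add Ringer on top as soon as the tissue meets air. Allow about 30 minutes for attachment, and perfuse with normal-magnesium Ringer at 37 °C.

This advice comes from practical observation in young chicks. The separate benefit of rounding is unmeasured, and its extension to finches is only plausible. Therefore, repeat a standard flash between flicker steps and watch for an advancing milky front. If one appears, inspect its origin for a corner, fold or grip mark, and correct that next time.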